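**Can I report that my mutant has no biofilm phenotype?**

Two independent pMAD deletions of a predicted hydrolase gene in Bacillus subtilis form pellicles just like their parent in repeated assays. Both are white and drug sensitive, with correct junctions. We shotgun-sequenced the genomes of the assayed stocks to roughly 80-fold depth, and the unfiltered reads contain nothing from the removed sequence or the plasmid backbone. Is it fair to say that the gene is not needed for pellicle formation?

**Best answer**

Go ahead and report it, limiting the claim to the conditions you tested.

A normal phenotype after pMAD deletion deserves suspicion when the genotype rests only on the junction and loss of the vector. Those checks can miss a copy of the gene acquired elsewhere during construction, and one would then run a PCR within the deleted sequence. Your shotgun data have already answered that question. At 80-fold depth, a copy anywhere in the genome would have contributed reads, so you need no further PCR.

For the write-up, give the deletion coordinates, the sequencing depth and the absence of reads from the gene and backbone. Show both mutants beside the parent at matched times, and state the medium, temperature and number of independent cultures. If you measured pellicle mass, give the difference with its confidence interval, so that readers can see how large an effect you could have missed.

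A suitable sentence would be, "The gene is not required for pellicle formation under these conditions."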